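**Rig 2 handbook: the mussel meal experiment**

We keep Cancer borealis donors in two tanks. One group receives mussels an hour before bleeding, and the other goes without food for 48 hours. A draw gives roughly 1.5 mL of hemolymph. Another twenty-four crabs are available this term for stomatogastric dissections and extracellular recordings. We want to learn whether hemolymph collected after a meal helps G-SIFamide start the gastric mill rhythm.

1. **Randomly assign each ganglion to one donor tank.** This matters most. A single exposure to peptide in hemolymph suppresses later gastric mill activation for hours despite washing. Testing both types on one ganglion handicaps the second, and alternating the order merely blurs the difference.

2. **Desheath, build a 300–500 μL petroleum jelly well, cut descending inputs, and wait 30 minutes.** The draw is too small for superfusion, and activity needs time to settle.

3. **Exchange the well three times at every solution change.** This clears the previous solution. Treat saline controls identically, since standing fluid can warm by a few degrees.

4. **Record 15 minutes in saline and 15 in saline with 1 μM peptide.** This dose causes no detectable desensitization. Keep 10 μM benchmarks for other ganglia, because that dose does desensitize.

5. **Superfuse saline for 60–90 minutes** to clear the peptide.

6. **Apply fresh, chilled hemolymph for 15 minutes.** This shows its own effect, normally pyloric slowing without gastric mill activity.

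7. **Go straight to that hemolymph plus freshly added 1 μM peptide for 15 minutes.** This recording supplies the main comparison.

8. **To examine carryover, wash and repeat step 7, analyzing it separately.** Judge the gastric mill response itself. Pyloric acceleration and dorsal gastric (DG) bursts can persist in desensitized tissue, and 1 μM in saline is too weak a probe.

9. **Score inferior cardiac (IC) bursts lasting at least one second.** Look for accompanying pyloric interruptions and coordinated lateral gastric, anterior median, and DG firing. DG timing wanders, so do not demand alternation. Skip minute one, then mark four 200-second segments rhythmic, irregular, or nonrhythmic.

10. **Compare rhythmic fractions and long IC burst counts, with one value of each per ganglion.** Segments are correlated, and yes/no scores hide differences because most ganglia respond. Report confidence intervals, as the feeding effect is less firmly established than the desensitization.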